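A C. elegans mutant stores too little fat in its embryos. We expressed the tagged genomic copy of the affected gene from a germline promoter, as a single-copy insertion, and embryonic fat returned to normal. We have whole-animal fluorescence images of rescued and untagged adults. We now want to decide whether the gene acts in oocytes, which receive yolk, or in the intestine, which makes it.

Rescue can come from any tissue that makes the protein, so the argument starts with what controls transcription.

The expressing tissues include those specified by the promoter and any added by enhancers elsewhere in the construct. A genomic copy retains introns, which might recruit intestinal GATA factors. That mechanism is unproven, but the promoter alone cannot exclude your competing tissue.

Measured gut intensity, I, is autofluorescence, A, plus tag signal, S. Age-matched untagged worms imaged identically have S = 0. Therefore:

S ≈ mean I(tagged) − mean I(untagged).

Use an exposure long enough for dim tissues, and judge S against the variation among controls. A channel-specific excess that recurs in independent insertions is probably real. Transgene RNA in the gut would indicate local production.

If both tissues express the protein, both hypotheses predict rescue, and even dim expression could suffice. To separate them, insert a cDNA version with synthetic introns at the same locus, verify that gut signal is gone and oocyte signal remains, and measure embryonic fat again. Continued rescue then supports action in the germline.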